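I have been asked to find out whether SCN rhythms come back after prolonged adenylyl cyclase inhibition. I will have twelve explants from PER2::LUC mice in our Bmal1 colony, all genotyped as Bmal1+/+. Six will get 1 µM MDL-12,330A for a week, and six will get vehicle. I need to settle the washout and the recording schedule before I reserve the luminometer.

The natural plan is to wash once, keep recording and read recovery from the next few cycles. Is there any reason that would mislead me here?

It does mislead with Bmal1−/− explants. After chronic MDL-12,330A or H-89, those usually restart only after a second washout, going by qualitative observations. But my slices are all Bmal1+/+. Wild-type explants recover immediately on washout of this drug, so whether the mutants need the extra wash or just the extra time has no bearing on my experiment. One washout will do.

First, I will put the slices on membrane inserts at 36 °C, each with 1.2 ml of recording medium containing 0.1 mM luciferin. I will record about five days of baseline so that each slice has its own reference period and amplitude.

Second, I will add 1 µM MDL-12,330A to six dishes during a medium change, and give the other six a matching change with vehicle. Then I will leave them undisturbed for the week. I expect the treated rhythms to damp as the exposure continues.

Third, I will lift each membrane into a new dish of fresh, drug-free medium and put it straight back in the luminometer. The vehicle slices get the same transfer, since I want to compare slices with the same handling.

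Fourth, I will record for five days, fit and subtract the baseline trend, and identify the successive peaks. For each slice I will work out the period and express the amplitude as a fraction of its pretreatment value, then compare drug with vehicle. I expect the rhythms to be back from the start of this window.

That comes to five days of baseline, seven of treatment and five of recovery. I will reserve seventeen days and prepare one washout dish per slice.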